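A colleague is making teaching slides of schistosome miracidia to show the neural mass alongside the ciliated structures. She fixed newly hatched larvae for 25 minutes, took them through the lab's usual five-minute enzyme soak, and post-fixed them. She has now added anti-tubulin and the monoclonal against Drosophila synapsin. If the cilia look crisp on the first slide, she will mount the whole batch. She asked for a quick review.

The enzyme soak is the step to change. If it contains Proteinase K, it is likely to weaken the synapsin signal, probably by cutting up the epitope. Her quality check could miss this. In cercariae, a short digestion often removes tubulin labeling from nerves while protonephridial cilia stay brilliant, so crisp cilia say little about the nervous system.

She should start again with a fresh hatch, since washing cannot restore a digested epitope. The larvae need 2 hours in 4% formaldehyde, a rinse in PBS with 0.3% Triton X-100, and 20 minutes in 1% SDS in PBS, with no protease at any stage. After another rinse, she can block and stain as usual. In a double stain, the more fragile target sets the conditions, and she should accept the batch only if the neural mass itself is clear.

This preparation works in miracidia as well as cercariae, although the support is qualitative. Keeping her first batch would let her compare the two, structure by structure. If the new neural signal is dim, she can try tyramide amplification.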